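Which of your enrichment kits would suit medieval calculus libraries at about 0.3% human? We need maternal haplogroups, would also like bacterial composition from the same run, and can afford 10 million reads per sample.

I don't sell kits, but I'd choose a human mitochondrial panel, such as myBaits Mito from Daicel Arbor or Twist's mitochondrial panel, and capture only part of each library. Sequence the uncaptured part in the same run for the bacteria, because capture can distort their proportions.

Allow about 1 to 2 million reads for the captured portion and 8 to 9 million for shotgun. The two need different index pairs, or you won't be able to separate them. If your libraries are already indexed, the simplest route is separate lanes or two small runs.

Whole-genome baits are poor value here, since they spread your reads over nuclear DNA you don't need. Shotgun alone gives only about 30,000 human reads per sample, usually too few mitochondrial ones for a reliable haplogroup.

Follow the manufacturer's ancient DNA conditions, which for myBaits typically means hybridising at 55 to 60 °C for 24 to 48 hours, with two rounds at this human content. Pilot four libraries first, as the number of unique molecules will probably be your limit. Aim for at least 10-fold deduplicated coverage, check damage and contamination, and call haplogroups with HaploGrep.

If coverage stalls while duplicates climb, make another library, or use dentin or petrous bone from the same individual for the haplogroup. Keep some uncaptured library in reserve either way.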